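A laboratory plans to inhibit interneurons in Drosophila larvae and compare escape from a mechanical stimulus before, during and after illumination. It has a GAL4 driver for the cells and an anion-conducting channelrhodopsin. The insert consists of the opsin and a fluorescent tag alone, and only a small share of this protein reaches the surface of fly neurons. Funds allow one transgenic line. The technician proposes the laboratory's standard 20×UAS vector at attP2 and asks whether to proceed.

The expression a silencer requires depends on how efficiently it reaches the plasma membrane. When membrane-trafficking and ER-export signals have been added, less is needed, and a strong vector can disturb behaviour before illumination. That is the reason to start such constructs at 5×UAS, although the evidence is limited to one opsin in one circuit.

This insert has no added signals, and its surface delivery is poor. There is no gain in trafficking to compensate for, and a weaker vector could leave too few working channels to inhibit the cells. The technician should proceed with 20×UAS and follow the ordinary routine.

1. Clone the insert, integrate it at attP2 and cross the resulting stock to the driver. Raise the larvae in darkness on food containing all-trans retinal.

2. Measure escape before any activating light, together with parental and no-retinal controls. This is standard for every new effector. Should the groups differ, exclude light leaks first and then consider lower expression.

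3. Illuminate at a wavelength suited to the opsin, and find the lowest intensity that clearly reduces escape. Give the controls the same light. Settings should not be borrowed from another channel, because slowly closing opsins accumulate in the open state and can work with much less light than fast ones.

4. Confirm that inhibition covers the intended interval. A fast channel needs light throughout. For a slow one, the open fraction after the pulse declines roughly as exp(−t/τ), where τ is that channel's closing time constant, and separate larvae should be tested at each delay.

5. In another group, verify recovery once the light is off, or after a resetting pulse if the channel supports one.

The line is ready when it matches controls beforehand, responds clearly less during inhibition and recovers afterwards. Some remaining escape is normal and is no reason to redesign the construct.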